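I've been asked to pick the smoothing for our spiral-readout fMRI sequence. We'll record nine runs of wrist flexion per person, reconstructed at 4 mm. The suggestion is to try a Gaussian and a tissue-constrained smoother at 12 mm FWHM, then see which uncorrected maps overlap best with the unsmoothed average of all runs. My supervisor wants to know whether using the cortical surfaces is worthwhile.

Above all, I need an unsmoothed arm. For motor maps this coarse, scored as suggested, constrained smoothing beats the Gaussian while both lose to doing nothing. I'll also try narrower widths and score each run against the other eight to remove shared noise.

The constrained smoother averages fewer voxels, and perhaps that is partly why it wins. I'll feed both smoothers white noise on each person's grid, narrow the Gaussian until gray matter variances agree, and rescore. I'll call the surfaces worthwhile only if constrained smoothing then beats both the matched Gaussian and no smoothing.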